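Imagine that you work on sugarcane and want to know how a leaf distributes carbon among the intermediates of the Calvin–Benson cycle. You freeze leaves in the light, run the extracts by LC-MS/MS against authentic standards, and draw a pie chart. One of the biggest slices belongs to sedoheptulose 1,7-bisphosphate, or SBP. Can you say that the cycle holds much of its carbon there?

First ask whether that slice belongs to the cycle. In cassava and maize, much of it can be inactive SBP or a lookalike molecule, and standards reveal neither. For sugarcane, you must find out. Give illuminated leaves ¹³CO₂ and sample over an hour. If SBP levels off largely unlabelled while its product, sedoheptulose 7-phosphate, labels heavily, your slice is too big. Estimate its active size by multiplying the amount by the fraction of molecules that gained any label, allowing for natural ¹³C. If you cannot label, redraw the chart without SBP and claim only what both charts support.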